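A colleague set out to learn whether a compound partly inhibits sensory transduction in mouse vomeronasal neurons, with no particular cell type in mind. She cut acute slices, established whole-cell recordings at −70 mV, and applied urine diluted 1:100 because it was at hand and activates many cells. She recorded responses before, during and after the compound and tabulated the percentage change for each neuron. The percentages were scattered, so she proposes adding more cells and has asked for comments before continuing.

She should change the stimulus before adding cells. Diluted urine evokes only a few picoamperes under these conditions. A 20% block is then less than 1 pA, comparable to recording noise, and each percentage is a ratio of two poorly measured numbers. More cells will not make any individual estimate better, and holding at −100 mV only brings the response to somewhat over 10 pA.

The sulfated steroid E1050 (17β-estradiol 3,17-disulfate) can evoke currents roughly two hundred times larger, for reasons that are unknown. Since any neuron will serve, she can afford to select the cells that respond to it. I recommend the following.

1. Dilute a DMSO stock to 10 nM in extracellular solution each day, and equalize DMSO across solutions. The high micromolar concentrations used for imaging are unnecessary.
2. Screen apical neurons, using calcium imaging if available. Expect roughly one in ten to respond at best, and possibly fewer than one in a hundred.
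3. Hold at −70 mV and begin with focal 5 s pulses. Plan around 500 pA, so that 20% block is about 100 pA.
4. Repeat pulses in vehicle to determine the recovery interval, rundown and coefficient of variation (CV).
5. Use n pulses per condition, with CV × √(2/n) below about 0.07.
6. Calculate 1 − I(drug)/I(control) against each cell's own control, and confirm recovery after washing.

Support for the large currents is limited to one laboratory's work in mice missing one or both copies of the type 3 InsP3 receptor gene. She should confirm amplitude and stability with her own mice and internal before collecting a curve. Any IC50 will be apparent, since the compound could act on the receptor, TRPC2 or downstream channels. The findings will not cover basal V2R neurons.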